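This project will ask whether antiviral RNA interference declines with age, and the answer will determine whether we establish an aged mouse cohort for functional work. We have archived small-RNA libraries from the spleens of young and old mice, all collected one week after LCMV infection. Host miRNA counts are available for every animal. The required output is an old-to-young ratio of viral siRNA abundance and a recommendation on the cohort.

The natural first choice is to compare all 21–23-nt viral reads between ages. That ratio could instead track viral 5′-end fragments, which appear largely Dicer-independent and overflow from a 20-nt peak into this range. A difference in viral transcription might then pass for a difference in dicing.

We will identify these fragments by their non-templated 5′ G. Reads will be aligned locally against references with complete ends, with multimappers counted once and up to three soft-clipped bases included in length. Reads starting at any segment terminus with that G will be tallied separately, allowing for its appearance as a trailing C in reverse records or its presence in the reference. Other terminal reads will remain, since likely siRNAs are concentrated among them.

For each mouse, we will calculate remaining 21–23-nt reads per million miRNA reads, then form the age ratio. Because the filter is unvalidated, we will repeat this with the fragments restored. We will recommend the cohort only if the decline survives filtering and young mice show a peak near 22 nt on both strands.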